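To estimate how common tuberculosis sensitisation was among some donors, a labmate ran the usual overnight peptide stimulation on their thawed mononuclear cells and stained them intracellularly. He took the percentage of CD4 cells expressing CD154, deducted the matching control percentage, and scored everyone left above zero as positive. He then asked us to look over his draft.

His estimate could be far too high, because non-specific CD154 expression often leaves a positive remainder in unsensitised people. He should score CD4 cells producing IFN-γ, TNF or IL-2, staining fresh aliquots if necessary. Each positive call should require a false discovery rate no greater than 0.01 in MIMOSA, which models stimulated and control counts, plus a frequency at least threefold the control. Not every laboratory finds this problem, and data are scarce, so he should try both readouts on local donors with negative and positive interferon-gamma release assays.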